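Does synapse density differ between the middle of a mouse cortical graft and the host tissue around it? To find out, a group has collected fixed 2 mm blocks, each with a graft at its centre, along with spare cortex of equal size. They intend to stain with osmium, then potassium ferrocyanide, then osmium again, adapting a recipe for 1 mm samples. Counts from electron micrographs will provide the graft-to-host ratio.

A synapse is counted only if it is visibly stained. Ignoring false detections, observed density equals true density times the detected fraction, p. Hence:

Observed ratio = true ratio × p(core)/p(edge).

The ratio is unbiased only when detection matches at both depths.

Now let ferrocyanide reach depth x after a delay d(x). A bath lasting T treats that depth for T − d(x), or not at all if it ends sooner. The edge always gets the longest treatment. A small T can leave the core indistinct, lowering the ratio. Because ferrocyanide can remove osmium, a large T can bleach or eventually disintegrate the edge, raising it. Osmium's square law describes arrival alone, so it cannot choose T.

It follows that T must come from a fitting validated protocol, followed completely, or from measurement. Osmicate spares throughout, vary T from 1.5 to 24 hours, and finish them alike. Keep the smallest T giving clear edge and core micrographs, then verify it in grafted tissue. At room temperature, 17–22 hours with osmium afterwards can work, but tolerance differs among laboratories.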